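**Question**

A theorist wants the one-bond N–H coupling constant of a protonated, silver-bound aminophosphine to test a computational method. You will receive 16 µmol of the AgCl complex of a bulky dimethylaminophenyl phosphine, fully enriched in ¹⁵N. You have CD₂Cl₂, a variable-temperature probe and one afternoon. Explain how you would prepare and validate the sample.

**Model answer**

The low natural abundance of ¹⁵N is no obstacle, since the ligand is enriched. The difficulty lies in protonating one site while preserving a readily broken bond elsewhere. Where one fragment can precipitate and the other can accept the proton, acid tends to split the molecule. Here the fragments are AgCl and phosphine. Triflic acid produces the phosphonium salt even when cold, leaving no silver-bound ammonium to measure, and the untested HBF₄ probably does likewise.

I would choose HCl, because added chloride seems to hold silver on phosphorus by forming a soluble ammonium/P–AgCl₂⁻ zwitterion. I would add 4 µL of the 4 M dioxane solution at dry ice temperature, transfer cold, and locate the N–H near 10 ppm by HSQC at −70 °C, measuring its splitting in the proton spectrum. To demonstrate bound silver, I would warm to −60 °C and then −50 °C, seeking a proton-decoupled ³¹P doublet and stopping there to avoid decomposition. The theorist should model the dichloride, as the best available assignment.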